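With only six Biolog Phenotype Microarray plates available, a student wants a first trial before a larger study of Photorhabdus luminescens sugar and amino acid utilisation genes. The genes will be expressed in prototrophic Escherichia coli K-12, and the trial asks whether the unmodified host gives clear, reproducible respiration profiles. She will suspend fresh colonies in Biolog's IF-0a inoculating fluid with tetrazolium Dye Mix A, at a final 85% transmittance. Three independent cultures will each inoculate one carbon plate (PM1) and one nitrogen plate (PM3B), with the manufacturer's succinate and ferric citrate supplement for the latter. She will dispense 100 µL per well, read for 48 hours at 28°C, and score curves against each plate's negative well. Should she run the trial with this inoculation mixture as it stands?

The trial depends on each well's substrate supporting respiration, with the resulting electrons reducing the dye to a stable purple formazan. The mixture would fail if the cells lacked something essential, or if they could generate colour without the test substrate.

A missing nutrient is the first possibility. IF-0a is deliberately bare, so a strain requiring thiamine or an amino acid could give weak profiles throughout. This host is prototrophic, however. PM1 supplies the carbon source under test, while on PM3B succinate provides carbon and ferric citrate provides iron, leaving nitrogen as the variable.

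Unwanted nutrients come next. Succinate would colour the whole carbon plate, but it is reserved for PM3B, and neither supplement supplies nitrogen. Stored reserves or material carried over from the colonies could support some respiration, but the suspension is dilute and each plate's negative well receives the same inoculum. Background large enough to obscure responses would therefore be visible, and that is among the things the trial should establish.

The electrons must then reach the dye and leave a readable signal. Dye Mix A and 85% transmittance are the intended conditions for E. coli, and the formazan accumulates in the well. Respiration will be slower at 28°C than at 37°C, perhaps by about half, but 48 hours allows for that. Marginal substrates may remain ambiguous without undermining the clear responses. The pigment and light production of Photorhabdus cannot interfere, since neither that organism nor its genes are present.

Finally, three independent cultures on each plate type use exactly six plates and test reproducibility directly. They will not predict how strains carrying expression constructs behave, but the trial makes no such claim.

I find nothing that warrants altering the inoculation mixture, and she should run the trial as planned.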